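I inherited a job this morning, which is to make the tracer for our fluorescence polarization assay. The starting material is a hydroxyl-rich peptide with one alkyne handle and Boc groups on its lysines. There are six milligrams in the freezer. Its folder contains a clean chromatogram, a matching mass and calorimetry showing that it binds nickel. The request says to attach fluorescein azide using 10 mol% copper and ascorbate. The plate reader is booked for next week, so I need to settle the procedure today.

That calorimetry changes my plan. Something that binds nickel may well bind copper, and the requested recipe gives the peptide a tenfold excess over the metal. My first thought was that the Boc groups would take care of it, but they only cover the amines. The backbone amides and side-chain hydroxyls remain available. I could commit all six milligrams and see no coupling at all, so I will have 2,2′-bipyridine in there from the beginning.

How sure am I? The precedent is narrow, experience elsewhere is mixed, and sequestration is only the probable explanation. I can check with a little material by clicking the dye onto a simple alkyne, without ligand, in the presence and absence of peptide. If adding peptide shuts it down, trapping is likely. If neither works, I have a reagent or oxygen problem.

For the tracer itself, my order of work is as follows.

1. I will bring the peptide to about 8 mM in DMF with two equivalents of dye azide and keep it under argon.
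2. I will combine copper(I) iodide and bipyridine first, at 0.2 equivalents apiece, then add them with 0.4 equivalents of sodium ascorbate. These loadings are provisional.
3. After two hours at room temperature I will sample for LC-MS, moving to 60°C if progress is poor.
4. I want to see the alkyne disappearing and a new peptide peak that absorbs like fluorescein. Its 1+ and 2+ ions must fit the sum of the two starting masses.
5. With that confirmed, I will run C18 using 10–90% aqueous acetonitrile with 0.1% TFA. Deprotection follows in 1:3 concentrated hydrochloric acid and isopropanol, for two hours at room temperature, and then a second column.

If conversion stops, I will try small portions with extra copper-bipyridine, or switch to THPTA or TBTA, before spending another day waiting.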